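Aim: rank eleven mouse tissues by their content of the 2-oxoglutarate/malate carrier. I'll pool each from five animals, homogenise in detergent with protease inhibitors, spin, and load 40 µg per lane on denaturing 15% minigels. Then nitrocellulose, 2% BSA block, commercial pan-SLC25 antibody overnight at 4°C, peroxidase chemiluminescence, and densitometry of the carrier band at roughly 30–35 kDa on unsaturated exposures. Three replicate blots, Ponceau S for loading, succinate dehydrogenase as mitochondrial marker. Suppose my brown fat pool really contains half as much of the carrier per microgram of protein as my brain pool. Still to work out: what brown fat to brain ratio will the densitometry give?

To get a ratio of 0.5, I need the band to represent the same thing in both lanes. But a pan-SLC25 antibody is meant to recognise a family of carriers, and many of them run at roughly 30–35 kDa. The oxoglutarate carrier, the ADP/ATP translocases, the phosphate carrier and UCP1 would crowd together on a 15% minigel, where I couldn't reliably measure them separately.

Would that extra signal cancel in the ratio? Only if the other recognised carriers together also happened to be half as abundant in brown fat as in brain. I expect the opposite. Brown fat is packed with mitochondria, and its UCP1, at about 33 kDa, makes up roughly several percent of mitochondrial protein while being essentially absent from brain. UCP1 and the translocases probably outnumber my target by something like tenfold or more, so even modest recognition could dominate the band.

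I can't see the controls rescuing this. Ponceau confirms equal loading, and unsaturated exposures keep the signal proportional to bound antibody, but neither identifies what was bound. Succinate dehydrogenase adjusts for mitochondrial content, which changes the question and still leaves the different mixture of carriers.

I therefore expect a brown fat to brain ratio well above 0.5, most likely above 1 and possibly severalfold, reversing the true order. The exact value depends on the antibody's relative affinities, and the other tissue rankings would be unreliable too. I'd switch to an antibody against a unique SLC25A11 epitope, checked on knockout or knockdown material and against recombinant UCP1 and translocase, or quantify unique peptides by targeted mass spectrometry.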